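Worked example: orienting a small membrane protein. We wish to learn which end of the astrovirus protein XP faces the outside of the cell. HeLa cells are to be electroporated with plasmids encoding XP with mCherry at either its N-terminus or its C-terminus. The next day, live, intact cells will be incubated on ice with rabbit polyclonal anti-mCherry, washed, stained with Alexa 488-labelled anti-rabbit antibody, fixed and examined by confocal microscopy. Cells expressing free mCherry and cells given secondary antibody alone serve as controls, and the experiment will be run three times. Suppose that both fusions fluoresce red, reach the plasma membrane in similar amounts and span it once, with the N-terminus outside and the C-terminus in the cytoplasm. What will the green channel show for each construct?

Antibodies cannot cross an intact plasma membrane, and keeping the cells on ice suppresses endocytosis. Because both antibodies are applied before fixation, green fluorescence reports only mCherry exposed on the outside of the cell. Red fluorescence reports the tag wherever it lies.

With the N-terminus outside, the N-terminal fusion presents mCherry to the medium, where it binds the primary antibody and then the Alexa 488 secondary. The C-terminal fusion holds mCherry in the cytoplasm, beyond their reach. Both reach the surface in similar amounts, so delivery will not account for a difference.

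Could fusion to XP hide the epitope and make an external tag look internal? A polyclonal antibody recognizes several sites on mCherry, and the red fluorescence shows that the tag has folded in both constructs. A small protein attached at one end is very unlikely to cover all of those sites, so masking will not change the result.

Cells expressing free mCherry should be red without being green, confirming that the antibodies stay outside, and cells given secondary alone should show only background.

The N-terminal mCherry fusion will therefore give a green rim, possibly somewhat punctate, that coincides with the red signal at the cell surface, while any internal red pool remains unstained. The C-terminal fusion will give no green signal above background, despite equally clear red fluorescence at its plasma membrane.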